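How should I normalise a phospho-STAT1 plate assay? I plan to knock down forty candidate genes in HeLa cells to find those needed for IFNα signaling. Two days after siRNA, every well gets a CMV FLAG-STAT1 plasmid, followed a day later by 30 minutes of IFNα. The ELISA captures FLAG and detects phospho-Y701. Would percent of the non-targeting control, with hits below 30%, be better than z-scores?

Best answer. Either calculation finds hits only if the signal falls substantially when the pathway is off. You're reading an overexpressed substrate, and those can pick up phosphate even when the pathway above them is broken. The bottom of your scale may therefore be nowhere near zero.

If FLAG-STAT1 kept, say, half its signal without receptor input, even a complete block would miss your 30% cutoff, and essential genes would be called dispensable. Z-scores would suffer from the same narrow window. Capturing FLAG offers no protection, as the background would be on the captured protein.

Transient STAT1 overexpression can produce Y701 phosphorylation without type I interferon signaling in mouse fibroblasts. Whether it will in your HeLa cells is an open question, because other systems stay interferon-dependent and the cause of the variation hasn't been worked out.

Settle it with one plate before choosing a threshold. Use parental and IFNAR1-knockout cells, plus and minus IFNα, across a plasmid dilution series. Measure total captured STAT1 in parallel, and blot a few lysates, including untransfected and empty-vector controls. Dose-dependent phosphorylation in the knockout would suggest overexpression. Less plasmid may cure it, and otherwise you should switch to an assay for endogenous STAT1. Then analyse the screen as treated over untreated phospho-to-total ratios, placing your cutoff between the parental value and the knockout value, which should be about one.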